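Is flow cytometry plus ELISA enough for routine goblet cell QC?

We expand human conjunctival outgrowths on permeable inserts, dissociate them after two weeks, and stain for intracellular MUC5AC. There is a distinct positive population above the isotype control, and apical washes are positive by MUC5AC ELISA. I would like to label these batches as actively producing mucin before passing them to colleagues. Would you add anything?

Yes, add transcript, protein size and earlier time points. Your cytometer and ELISA detect antibody binding, which reveals neither when the mucin was made nor whether it is whole. Both could stay positive in a batch with no detectable MUC5AC mRNA and hardly any full-length protein.

Bank uncultured epithelium from every donor, then harvest parallel inserts on days 7 and 14, discarding the original tissue pieces.

For RT-qPCR, define ΔCq as target Cq minus the average of several stable references. With roughly 100% efficiency, 2^−(insert ΔCq − uncultured ΔCq) tells you what fraction survives. If the references and uncultured target amplify but the batch's MUC5AC does not, reject it whatever the gate shows.

For size, immunoblot reduced lysate from a 3–8% Tris-acetate gel and integrate the signal from around 500 kDa up, per microgram. Also assay mucin in lysates and equally timed washes, normalized to cell protein.

Use your label only when these readouts persist between harvests and remain adequate relative to uncultured cells. Supporting evidence is sparse and comes from plastic, so calibrate limits with pilot donors and replicate inserts.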